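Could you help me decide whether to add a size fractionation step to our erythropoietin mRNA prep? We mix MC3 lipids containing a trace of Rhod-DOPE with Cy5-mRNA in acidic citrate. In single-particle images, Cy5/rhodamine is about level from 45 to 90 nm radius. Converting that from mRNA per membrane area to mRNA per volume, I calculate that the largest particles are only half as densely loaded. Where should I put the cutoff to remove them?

Hold off on fractionating, because uniform loading would give that level ratio. Premixed Rhod-DOPE tends to follow particle volume, probably because its negative charge pulls it inside with protonated MC3, just like RNA. Your ratio then already measures mRNA per volume, and your conversion created the twofold deficit.

The evidence covers few formulations, so fit log rhodamine against log radius, using sizes obtained independently of fluorescence. Expect a slope near 3, versus 2 for a control carrying labelled PEG-lipid. If rhodamine and Cy5 both give about 3, loading offers no reason to discard large particles.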